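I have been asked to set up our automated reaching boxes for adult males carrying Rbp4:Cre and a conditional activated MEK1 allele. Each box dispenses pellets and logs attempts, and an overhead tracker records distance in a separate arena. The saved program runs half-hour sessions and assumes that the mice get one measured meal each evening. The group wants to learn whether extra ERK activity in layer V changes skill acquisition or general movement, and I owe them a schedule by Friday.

My first question is where else this driver acts. It recombines in liver, where ERK governs hepatocyte proliferation and survival, and these mutants grow oversized livers. That rules out the evening ration. Restriction can make them ill or kill them even when it is designed to preserve 90% of starting weight. I cannot rely on the balance either, since a heavy liver might conceal lost muscle and fat.

Here is what I will schedule.

1. I will compare liver-to-body weight ratios in a few mutants and littermates at testing age, and assay the liver for recombination.
2. I will put sucrose pellets in the home cages for at least a week. Two days of getting used to the boxes and two days of shaping will follow.
3. I will reprogram the boxes for a single 5-minute session each day, short enough to keep a barely hungry mouse interested. Chow comes out 2-4 hours beforehand and is otherwise unlimited, for controls too. This is the change that matters most.
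4. I will pilot two hours and move toward four only if healthy mice reach too little. I will check body condition every day, halt fasting and call our veterinarian at any sign of illness, and have any dead animal necropsied. Nobody has established why or how often the deaths occur.
5. I will require 20 or more reaches during shaping and divide successes by attempts. I also need to compare attempts and exclusions across genotypes and see that controls improve. Our old half-hour datasets will not be a fair benchmark.

The tracker needs equal caution. A mouse with liver disease may walk less, and none of my littermate controls accounts for that. I will describe any shortfall as lower spontaneous activity, with liver pathology as an untested possibility, and set it beside rotarod performance and another driver covering layer V, such as Nex:Cre. Before blaming layer V, I would need something like local viral delivery of Cre-dependent MEK1.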